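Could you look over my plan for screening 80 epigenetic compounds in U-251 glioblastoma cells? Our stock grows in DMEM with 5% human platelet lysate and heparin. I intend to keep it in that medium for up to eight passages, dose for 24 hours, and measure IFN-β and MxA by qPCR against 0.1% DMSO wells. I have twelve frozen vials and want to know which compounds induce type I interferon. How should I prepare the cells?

Change the medium before you screen. Human platelet lysate (hPL) can itself switch on IRF3 and STAT1 phosphorylation and raise IFN-β and MxA in glioblastoma cells. Your DMSO wells could therefore be stimulated already, and matching the solvent would not reveal it. Signalling can persist at 2.5% hPL, so halving the supplement is no fix.

Since fold change equals 1 + S/B, where S is added signal and B is baseline, a fivefold higher baseline would make a sixfold hit look twofold. Primed cells might also overreact to some compounds.

1. Thaw a vial in its present medium. At the first passage, split it into 10% fetal bovine serum (FBS) without heparin and a parallel hPL culture.
2. Give the FBS cells two or three passages. Treat this as provisional, because nobody knows how quickly activation fades.
3. Seed FBS, FBS plus heparin, and hPL wells at equal density. Add only DMSO and harvest at 24 hours, using three independent cultures.
4. Blot phospho-STAT1, total STAT1 and a loading control, and measure IFN-β and MxA. Calculate 2^(−ΔΔCt) against the FBS vehicle for every sample. Giving each medium its own reference would erase the difference you are looking for.
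5. Require a low FBS baseline that holds across passages. Confirm that interferon raises phospho-STAT1 and MxA and that transfected poly(I:C) raises IFN-β. If the baseline remains high, adapt for longer or obtain U-251 never grown in hPL.
6. Bank the adapted cells and screen all 80 compounds in one FBS lot, with 0.1% DMSO in that medium as the control.

The evidence covers one line and one hPL product used with heparin, and the effect on screens is inferred. If your two media give equally low baselines and similar responses, you may keep hPL. Use early passages in that case, since growth can falter by about the fifth.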